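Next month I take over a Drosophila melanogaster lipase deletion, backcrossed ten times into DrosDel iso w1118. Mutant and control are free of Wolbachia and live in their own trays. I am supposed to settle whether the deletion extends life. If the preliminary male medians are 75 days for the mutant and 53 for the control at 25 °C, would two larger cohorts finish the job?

The odd number is 53. Healthy medians run around 70–90 days, so my mutant may simply be normal. This background can lose roughly 20–40% of its life to an unnoticed infection. Ten backcrosses don't rule that out, and larger cohorts would only measure the false gap more precisely. Nora virus is the probable cause, though it could be a bystander.

I'll age both stocks beyond three weeks under assay conditions and test pools by Nora RT-qPCR, alongside a positive sample and a host reference gene. I'll also set up another wild type as a benchmark.

A positive in either stock means cleaning both. Embryos get 3% bleach for 3 minutes, then distilled water twice for 1 minute, and regain microbes from their food. If both are negative and the control still lags, bleaching remains my first thing to try.

Afterward I'll flip the clean lines separately, retest offspring and aged flies, and run them beside the originals. If the control catches up, I'll drop the claim of a direct aging effect. If it doesn't, I'll build a rescue line.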